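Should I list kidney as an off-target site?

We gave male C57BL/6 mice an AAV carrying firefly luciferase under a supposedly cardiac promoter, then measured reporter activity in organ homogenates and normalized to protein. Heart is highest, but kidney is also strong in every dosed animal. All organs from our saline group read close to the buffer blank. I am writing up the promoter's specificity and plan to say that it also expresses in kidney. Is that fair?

Yes, report the kidney expression. High mouse kidney readings are suspect when the reporter is placental alkaline phosphatase, because the organ's own phosphatase activity can persist through heating and L-homoarginine. You measured firefly luciferase, and those phosphatases do not produce light from luciferin. Your low saline readings agree with that. Analyze kidney like any other organ by subtracting its saline mean from its treated mean and giving a confidence interval. Then describe the promoter as active in both heart and kidney at the capsid, route and dose you used.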